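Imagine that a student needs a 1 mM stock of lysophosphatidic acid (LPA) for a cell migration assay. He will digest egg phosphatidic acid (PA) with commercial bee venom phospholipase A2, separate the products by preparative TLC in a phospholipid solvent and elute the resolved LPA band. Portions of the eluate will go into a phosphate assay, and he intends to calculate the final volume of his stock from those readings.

Question 1. When can a digest of this kind mislead its user?

It can mislead when the crude extract is treated as nothing but LPA and fatty acid, or when the amount of LPA is taken from the PA used up. With a fluorescent, ether-linked PA, the digest can include a further product that travels as monoglyceride. Following the reaction with 32P gives no warning, since monoglyceride contains no phosphorus. Anyone relying on the composition of a crude digest should therefore inspect it on a stained plate next to a control without enzyme.

Question 2. Does that concern alter this student's plan?

It does not, because he will isolate the LPA and measure that same material. In a phospholipid solvent, neutral lipids travel near the front, far from the band he collects. Any monoglyceride, whatever its origin, is left behind on the plate. His calculation also makes no assumption about how much PA was converted, so losses during digestion or elution cannot inflate it.

Question 3. How should he get from the eluate to the stock?

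He should remove the silica, record the eluate's volume and dry duplicate aliquots of known size. He then digests these to inorganic phosphate and develops the colour by the laboratory's normal procedure, together with phosphate standards and a blank eluted from bare silica. After subtracting the blank, he reads the nanomoles of phosphate from the standard curve.

Each LPA molecule has one phosphate, so the nanomoles of LPA remaining equal the nanomoles per aliquot multiplied by the remaining eluate volume and divided by the aliquot volume. A 1 mM solution contains 1 nmol per microlitre. He should therefore dry the remaining eluate, dissolve it in 1 µL of assay vehicle for each nanomole and use the stock as planned.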